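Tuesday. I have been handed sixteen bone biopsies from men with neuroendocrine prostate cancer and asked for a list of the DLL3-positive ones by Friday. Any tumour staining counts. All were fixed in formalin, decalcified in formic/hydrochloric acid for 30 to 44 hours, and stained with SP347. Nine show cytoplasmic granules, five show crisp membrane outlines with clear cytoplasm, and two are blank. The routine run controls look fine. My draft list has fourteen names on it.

I should release the nine granular cases and report the five membranous-only cases as "indeterminate, possible decalcification artefact".

My draft assumed that acid only removes antigen, so whatever survives must be real. But a day or two in this mixture can also give negative cells membranous SP347 staining, even after fixation. Genuine expression is typically granular and cytoplasmic. An any-staining threshold offers no protection, and the number of outlined cells is irrelevant.

I cannot call those five negative either, since true signal may have been erased. The two blanks need that caveat too.

Restaining would reuse damaged tissue, and my run controls never met the acid. I will request undecalcified tumour, or tumour decalcified by a validated gentle process, preferably from the same lesions.

The evidence is thin and comes from cell lines, so I have no false-positive rate or correction to apply. To check our process, I will put replicate negative, low and higher expressers through our actual acid times and compare their intensity and localisation with formalin-only material.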